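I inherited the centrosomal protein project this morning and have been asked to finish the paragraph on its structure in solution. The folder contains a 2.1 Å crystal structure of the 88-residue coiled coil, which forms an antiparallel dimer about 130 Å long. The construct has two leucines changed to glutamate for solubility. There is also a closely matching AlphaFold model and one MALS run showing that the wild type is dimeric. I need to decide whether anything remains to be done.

I should get size-exclusion-coupled small-angle X-ray scattering on the wild type before calling it a rod. Nothing in this folder measures its shape in solution. The MALS result would be identical if each chain turned back on itself to make a four-helix dimer. Nor does the overlay settle it, since rival helix packings differ little in energy and both methods could have landed on the same wrong one.

Those glutamates could alter assembly, so I will first weigh both versions across a tenfold dilution series and choose a concentration with one dominant species.

From the scattering I need two numbers. The point where P(r) returns to zero gives me length. The slope of ln[qI(q)] against q², with qRc under about 1.3, gives the cross-sectional radius as Rc = √(−2 × slope). Around 130 Å and 8–9 Å would support the crystal, whereas around 65 Å and 10–14 Å would point to hairpins. I will then fit complete models of both to the full curve.

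For now, my paragraph can say only that the prediction resembles the mutant crystal dimer and that the solution architecture is untested.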